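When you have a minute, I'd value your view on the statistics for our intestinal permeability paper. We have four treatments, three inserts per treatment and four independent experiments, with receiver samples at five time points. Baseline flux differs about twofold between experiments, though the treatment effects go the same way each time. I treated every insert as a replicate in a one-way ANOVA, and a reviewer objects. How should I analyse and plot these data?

The reviewer is right: inserts within an experiment are technical replicates, so your n is four.

Calculate one apparent permeability per insert from the linear part of cumulative amount against time, correcting for sample removal. Log-transform these values, since baseline differences are probably multiplicative, and average each triplicate.

Analyse the 16 means by ANOVA with treatment and experiment as factors, without an interaction (equivalently, repeated-measures ANOVA matched by experiment). Use Dunnett's test for comparisons with control, or Tukey's for all pairs, and report fold changes with 95% confidence intervals. Accounting for the baseline shift may even strengthen your result.

Plot the experiment means on a log axis, coloured and joined by experiment, with individual inserts faintly behind. Put the time courses in the supplement.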